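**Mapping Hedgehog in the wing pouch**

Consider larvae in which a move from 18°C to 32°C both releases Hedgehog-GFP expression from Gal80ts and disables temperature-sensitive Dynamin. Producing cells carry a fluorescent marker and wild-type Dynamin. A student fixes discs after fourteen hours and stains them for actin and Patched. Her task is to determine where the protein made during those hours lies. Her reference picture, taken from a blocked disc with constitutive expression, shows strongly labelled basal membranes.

A reference picture is useful only if its expression history matches the experiment. Constitutive discs enter the block with an established gradient, so basal labelling may represent relocated protein or greater total dose. When synthesis and the block start together, cholesterol-modified Hedgehog instead appears as puncta, weighted towards the apical side, and basal membranes show no buildup.

The student should therefore record the entire epithelium and lumen at roughly 0.5 µm intervals, letting XZ projections determine which levels to show. Uninduced discs supply detection thresholds, with 0.03 µm³ as an initial volume cutoff. Unblocked and constitutive controls separate the effects of uptake and history.

She then measures each particle's shortest distance to the source in three dimensions, normalises each disc's histogram to its total, and compares per-disc medians and 90th percentiles. Orthogonal views of actin and Patched distinguish surface puncta from internal ones. Continuous basal labelling calls for a check on leaky expression.

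Evidence for the apical bias is qualitative, so she should verify it across several discs. Fixed images establish location but leave the transport route open.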